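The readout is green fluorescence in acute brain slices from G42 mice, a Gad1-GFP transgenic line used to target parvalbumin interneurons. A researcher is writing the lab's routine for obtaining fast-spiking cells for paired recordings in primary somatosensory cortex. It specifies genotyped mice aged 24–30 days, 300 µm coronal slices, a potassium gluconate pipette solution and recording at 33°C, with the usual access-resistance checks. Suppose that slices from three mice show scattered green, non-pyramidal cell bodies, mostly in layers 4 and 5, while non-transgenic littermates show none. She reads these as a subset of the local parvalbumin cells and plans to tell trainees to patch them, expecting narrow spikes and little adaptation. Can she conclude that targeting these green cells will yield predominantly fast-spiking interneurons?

The first issue is whether the green cell bodies reflect the transgene. Autofluorescence from damaged tissue can mislead in acute slices, but it should appear equally in non-transgenic littermates, which show none. Scattered, non-pyramidal somata in layers 4 and 5 of three mice also fit the expected distribution of parvalbumin cells.

A Gad1 promoter might suggest that all interneuron classes would be labelled, in which case many green cells would adapt or fire irregularly. However, neocortical expression in G42 is largely restricted to a subset of parvalbumin cells. Green cells may differ from their unlabelled parvalbumin neighbours, and trainees will probably favour the brightest ones. That would matter for a census, or if dark cells were treated as parvalbumin-negative, but she claims only a subset and needs only that the cells selected be fast-spiking.

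Age could separate molecular identity from firing behaviour, since immature parvalbumin cells have broader spikes and sustain lower rates. In somatosensory cortex, though, the fast-spiking phenotype emerges mainly during the second and third postnatal weeks, so it should be clear by days 24–30, even if some refinement continues.

The recording conditions could also disguise a correctly chosen cell. Cooling broadens spikes, caesium blocks the potassium channels responsible for rapid repolarisation, and poor access filters the waveform. Recording at 33°C with potassium gluconate and access-resistance checks deals with each of these. Cutting 300 µm coronal slices will sever some axons and may lower the proportion of connected pairs, but that bears on connectivity rather than on the firing class of a healthy cell.

Firing has not yet been measured in these slices, so narrow spikes and little adaptation remain an expectation. It is a well-founded one, however, and her claim allows for the occasional exception, which would be evident during ordinary recording. She can reasonably conclude that targeting these green cells will yield predominantly fast-spiking interneurons, and the routine should go ahead as written.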